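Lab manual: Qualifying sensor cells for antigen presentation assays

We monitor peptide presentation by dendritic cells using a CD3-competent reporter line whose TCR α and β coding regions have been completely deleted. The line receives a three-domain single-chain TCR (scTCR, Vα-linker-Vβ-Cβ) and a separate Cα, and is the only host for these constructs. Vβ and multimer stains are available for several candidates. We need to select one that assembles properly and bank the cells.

Extra pairing tests matter when an scTCR will share a cell with full-length α chains. Such a chain can lend its Cα or replace the construct's Vα. Testing α alone overstates that risk, so one would add competing β and Cα, and look for restored binding of a CDR3α-silenced scTCR by parental α.

Our host has no α coding sequence, and we introduce no full-length α. The supplied Cα is therefore the only α-derived partner, and staining can be read at face value. Qualify the cells in the ordinary way.

1. Run untransduced cells, scTCR alone, and scTCR with Cα in parallel. The first sets staining background, and the second shows any expression that occurs without the intended partner.
2. Gate on live single cells with comparable vector expression. Dead cells bind reagents nonspecifically, and uneven delivery can make a good construct look weak.
3. Measure the construct's Vβ and surface CD3. An increase on adding Cα indicates intended assembly, since this line cannot make a conventional αβ receptor.
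4. Stain with cognate and irrelevant multimers. Reaching the surface does not guarantee that the binding site has folded correctly.
5. Measure reporter activity across a peptide titration, including unpulsed presenting cells and an irrelevant peptide. This establishes sensitivity and reveals antigen-independent signaling.
6. Test presenting cells that process the whole antigen, because they usually display much less peptide than heavily pulsed cells do.
7. Repeat with independent transductions, and choose a candidate with reproducible specific binding, low resting activity and adequate sensitivity. Freeze early-passage stocks and retest a thawed vial, since expression can drift.

A silenced mutant and a panel of competing chains would not change this selection. Revisit pairing only if the construct is later moved into cells that express their own α chains.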